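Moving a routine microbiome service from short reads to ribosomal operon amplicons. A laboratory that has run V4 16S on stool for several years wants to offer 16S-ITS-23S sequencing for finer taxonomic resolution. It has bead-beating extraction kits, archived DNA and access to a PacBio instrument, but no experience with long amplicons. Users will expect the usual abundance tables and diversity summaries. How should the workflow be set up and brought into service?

I would use an established primer set with PacBio HiFi sequencing, and validate it against V4 before taking orders.

1. Choose the amplicon. The 27F/2241R pair gives roughly 4.5 kb, while kits spanning about 2.5 kb tolerate sheared DNA better. Check coverage of Bifidobacterium and archaea.
2. Size the archived DNA, aiming for most above 10 kb. For new extractions, compare bead-beating times, balancing length against Gram-positive recovery.
3. Start with 1–10 ng, barcoded primers, a long-range proofreading polymerase, 20–25 cycles and generous extension to limit chimeras.
4. Bead-clean, pool equimolarly and prepare SMRTbell libraries, targeting 10,000–20,000 reads per sample.
5. Trim primers, filter with a wide length window, denoise with DADA2's PacBio settings and classify against GROND or MIrROR. If denoising loses too many reads, classify them directly.
6. Pilot about 24 stools with existing V4 data, plus replicates, blanks, and whole-cell and DNA mocks to separate extraction from PCR bias. Set pass criteria for mock recovery and reproducibility beforehand. Long amplicons can miss an abundant genus in one sample while detecting it in others. Not every workflow does this, so check yours against V4 stool by stool, and require every bacterial mock member to appear.
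7. Freeze the protocol and database versions, then launch with a mock and blank on every plate.

Report species and genus tables, with diversity calculated at species level, since one genome can yield several operon variants. Warn users that taxa with unlinked rRNA genes will be missed, and that zero reads does not establish absence or low abundance. Keep V4 for confirming important absences, ongoing studies and degraded DNA, as the results are not interchangeable.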